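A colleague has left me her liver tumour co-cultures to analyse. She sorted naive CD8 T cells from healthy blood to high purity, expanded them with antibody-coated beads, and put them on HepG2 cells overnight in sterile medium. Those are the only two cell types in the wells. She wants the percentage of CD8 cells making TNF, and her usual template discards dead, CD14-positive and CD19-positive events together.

Would that gate cost me responders? It could in a liver digest, where highly active CD8 cells can wear CD14 apparently obtained from myeloid cells. Reports of their frequency conflict, so with tissue I would stain CD14 separately and check.

These T cells, however, came from blood and have been cultured with only beads and an epithelial tumour line. There is no myeloid source for the transfer. I will keep her template, gate dump-negative single lymphocytes positive for CD3 and CD8, and report TNF beside the T-cell-only control.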